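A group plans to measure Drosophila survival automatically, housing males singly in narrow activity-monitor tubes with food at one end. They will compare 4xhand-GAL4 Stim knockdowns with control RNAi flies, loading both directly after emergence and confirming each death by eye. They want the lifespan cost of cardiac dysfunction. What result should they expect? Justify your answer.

A beam counter might mistake a sluggish fly for a dead one, but visual confirmation removes that concern.

The weaker point is that a single expression pattern decides what counts as cardiac. Identity genes are often shared with populations nobody considered, whose behaviour is then attributed to the intended one. In breast tumours, for example, a marker rule borrowed from blood classes some regulatory-like T cells, possibly in mid-conversion, as conventional. This exaggerates the apparent kinship of the two lineages.

Here the rule is hand expression, which also includes the wing hearts that move hemolymph through the wings. Stim knockdown with this driver damages wings, probably by disabling those pumps. In vials, the apparent cardiac deficit grows about 2.5-fold, probably because flies stick to food or walls. The group should therefore expect early deaths and suspect that too many will be blamed on the heart. Tubes present different surfaces, so the vial figure cannot serve as a correction.

They should remove both wings from knockdowns and controls on the day of eclosion, cutting near the hinge under matched, brief CO₂, and allow recovery before loading. Winged flies should occupy parallel tubes, with any stuck animals recorded. Subtracting the wingless deficit from the winged one will estimate the wing contribution in this instrument. Finally, they should repeat with tinC-GAL4, which spares the wings and should give a deficit near the wingless value.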